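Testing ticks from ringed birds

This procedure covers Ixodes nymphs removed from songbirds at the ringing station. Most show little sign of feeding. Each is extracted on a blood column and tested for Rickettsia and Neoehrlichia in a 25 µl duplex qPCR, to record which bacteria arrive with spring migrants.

1. Load 2 µl in duplicate. Larger volumes from attached ticks can inhibit PCR, even when the ticks look unfed.
2. Spike both targets into reactions containing 40–50 negative extracts, covering all hosts and feeding stages, and include a spike-only control. Only some extracts fail, so a handful is insufficient.
3. Count absent signals for each target. Inhibition can erase one target without delaying the other.
4. Lower the volume until none fail, then use it throughout. Reports conflict and may not apply to nymphs, so verify this with each new kit.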